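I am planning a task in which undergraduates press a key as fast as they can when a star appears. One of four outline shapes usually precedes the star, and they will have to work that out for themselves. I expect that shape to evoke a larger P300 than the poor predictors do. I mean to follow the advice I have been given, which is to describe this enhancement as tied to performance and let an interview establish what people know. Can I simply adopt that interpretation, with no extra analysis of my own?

I can't, because results differ between labs, and I would be making a claim about my particular task. The advice does have a basis. In young adults who can name the predictive cue, the enhancement can go undetected once trials are matched for response time (RT), while a similar one separates fast from slow trials with the same cue. Probably it tracks use of the cue. But matching discards trials, and moving to a strict whole-scalp test can hide whatever remains. I need an analysis that can tell a smaller effect from a weaker test.

First, I'll keep the interview and analyse late trials from people who state which shape predicts the star. Picking it correctly from a list won't qualify them.

Second, I'll measure parieto-occipital amplitude 300–600 ms after the shape, and fix one statistical test for everything.

Third, inside each person's data, I'll pair high- and low-probability trials less than 5 ms apart in RT and compare their amplitudes. Then I'll redo this at 10 and 15 ms.

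Fourth, I'll compare each person's fastest and slowest thirds of high-probability trials.

Fifth, I'll draw equally small sets from the same people without regard to RT, and compare the matched and unmatched effects using confidence intervals. This is the step I must not drop. If these sets lose the effect too, its disappearance after matching tells me nothing.

All of this concerns the group average, so I won't be scoring individuals with it.

If the enhancement survives matching, I'll write that it carries cue information beyond speed. If the small unmatched sets keep it, matching clearly shrinks it, and fast trials exceed slow ones, I'll call it tied to performance and rest my claims about knowledge on the interview.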